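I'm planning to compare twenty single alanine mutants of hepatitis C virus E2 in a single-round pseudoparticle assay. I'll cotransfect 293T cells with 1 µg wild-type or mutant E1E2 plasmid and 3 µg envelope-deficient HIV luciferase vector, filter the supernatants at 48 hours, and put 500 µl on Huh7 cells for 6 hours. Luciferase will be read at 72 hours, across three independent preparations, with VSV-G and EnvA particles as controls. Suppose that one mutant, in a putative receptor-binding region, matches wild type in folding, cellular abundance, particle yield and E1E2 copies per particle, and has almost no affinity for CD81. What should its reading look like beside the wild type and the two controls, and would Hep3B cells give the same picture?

The mutant should read at or close to background, far below wild type and about level with EnvA. Hep3B cells should give the same pattern.

Wild-type E1E2 particles should give a clear signal, roughly tens to hundreds of times background, depending on the isolate and preparation. VSV-G will usually be considerably higher, because it enters efficiently without CD81, and it confirms that the vector can transduce these cells and express luciferase. EnvA needs the avian receptor TVA, which human cells lack, so it defines the assay's floor.

HCV entry depends on E2 binding CD81. The mutant particles may still attach through other surface molecules, but SR-BI, claudin-1 and occludin cannot replace that step. With almost no CD81 affinity, very few particles will fuse and deliver the reporter. Any residual binding could leave a small signal above EnvA.

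A low reading from an alanine mutant could ordinarily mean that too little E2 was made or incorporated. For that to explain this result, the mutant would have to supply fewer particles or less functional envelope on each. You have specified that folding, cellular abundance, particle yield and E1E2 copies per particle all match wild type, so equal 500 µl volumes deliver equivalent doses. You can therefore read the drop as an entry defect, explained by the loss of CD81 binding.

Hep3B cells also support HCV pseudoparticle entry and also require CD81 for it. Absolute counts may differ from Huh7 because receptor levels and reporter expression differ, so express each reading as a percentage of wild type within the same cell line and preparation. In both lines, expect VSV-G highest, wild type clearly positive, and the mutant down near EnvA.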